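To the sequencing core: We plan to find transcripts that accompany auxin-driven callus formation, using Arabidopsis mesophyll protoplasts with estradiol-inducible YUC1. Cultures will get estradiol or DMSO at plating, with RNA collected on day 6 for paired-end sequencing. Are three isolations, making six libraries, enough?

Reply: That count relies on an uninduced construct contributing nothing. Suppressed activities often persist, and a sensitive response makes the remainder matter. Mouse kidney extracts, for instance, keep enough native phosphatase activity after heat and inhibitor to pass for an introduced reporter.

Your DMSO cells may likewise make extra auxin, since YUC1 leak alone can raise callus formation. The transcripts you want could then be elevated in both groups and drop off your list.

Three isolations are a reasonable start, but budget for wild type in each. Give both genotypes 0, 0.1 and 1 µM estradiol in 0.1% DMSO. Pilot dosing on days 0 and 4, because induction just before division can yield more callus. Then compare genotypes at every dose, including zero.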